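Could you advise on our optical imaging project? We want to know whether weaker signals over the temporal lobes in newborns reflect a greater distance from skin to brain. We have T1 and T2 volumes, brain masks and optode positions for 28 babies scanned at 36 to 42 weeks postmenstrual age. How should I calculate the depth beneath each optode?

Every depth starts at the scalp, so secure that surface first, using T1 alone. Feeding both contrasts to FSL Betsurf seems thorough, yet can roughly double neonatal scalp error, even at term. Betsurf can also miss locally by around a centimetre with just T1, which would ruin the depth for an optode there. Thresholding tends to be as accurate overall, with much smaller extremes.

Set aside heads whose outlines are cut off or distorted. Split each T1 histogram where w0 × w1 × (m0 − m1)² peaks, the w terms being the two groups' voxel fractions and the m terms their mean intensities. Fill the head axially, coronally and sagittally, and take the outermost voxel layer.

This advice rests on limited data, so compare that layer and T1-only Betsurf with about a dozen hand tracings spread over your ages. Calculate nearest-boundary distances in both directions and, where means agree, prefer the lower 95th percentile and maximum.

Then project each optode onto the chosen scalp, inspect the fit there, and measure the shortest distance to the brain mask.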